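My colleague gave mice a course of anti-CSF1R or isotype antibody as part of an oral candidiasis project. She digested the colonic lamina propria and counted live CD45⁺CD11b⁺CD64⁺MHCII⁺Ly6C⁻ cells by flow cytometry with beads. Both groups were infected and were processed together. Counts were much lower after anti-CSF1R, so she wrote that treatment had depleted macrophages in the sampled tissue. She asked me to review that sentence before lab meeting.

Her sentence can stand. This kind of reading goes wrong in the acutely infected tongue, where brief CSF1R blockade removes Langerin⁺ dendritic cells that happen to be CD64-high and largely spares the Langerin⁻ macrophage-like cells. Her samples, however, came from colonic lamina propria. There, CD64 is an established macrophage marker, and macrophages are known to depend on CSF1R, so she is borrowing no assumption from another organ. She also measured absolute numbers against matched controls. She should plot the counts per mouse and present them as colonic macrophage depletion.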